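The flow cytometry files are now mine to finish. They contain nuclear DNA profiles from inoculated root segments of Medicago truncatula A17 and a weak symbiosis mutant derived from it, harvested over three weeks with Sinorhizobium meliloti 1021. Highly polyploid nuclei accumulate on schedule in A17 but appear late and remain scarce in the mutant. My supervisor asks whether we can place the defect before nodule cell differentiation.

I can say that polyploid nuclei accumulate late with 1021, but I can't yet place the defect in general. This strain is a relatively poor match for A17. In a weak mutant it may hold back primordium formation, so the cytometer would see few differentiated cells even if the plant could make them with a better partner. Wild type can stay on schedule regardless. Collecting more nuclei won't separate these explanations.

The useful next run has four groups, with each genotype receiving either 1021 or highly compatible S. medicae WSM419 at one cell density. I'll harvest matching root zones around days 4, 10 and 18, noting primordia, white nodules and pink nodules before chopping. For each strain and date, I'll subtract the A17 high-ploidy fraction from the mutant's, then test whether that difference changes between strains, using independent plant pools as replicates.

A deficit with both would support an allele defect in our setup. Recovery with WSM419 would make the delay strain-dependent and send me looking at later stages. There is too little evidence across alleles to predict which I'll see.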